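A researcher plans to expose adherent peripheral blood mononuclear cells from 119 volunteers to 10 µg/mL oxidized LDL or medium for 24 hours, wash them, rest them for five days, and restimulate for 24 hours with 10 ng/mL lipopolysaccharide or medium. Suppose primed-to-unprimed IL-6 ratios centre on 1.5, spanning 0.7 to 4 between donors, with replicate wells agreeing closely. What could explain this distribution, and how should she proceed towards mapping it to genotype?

A 1.5-fold increase fits oxLDL training, and close replicates make pipetting noise an unlikely explanation for the spread. Replicates do, however, share everything about a donor's preparation.

The plastic selects monocytes but also retains platelets and some lymphocytes, while washing removes loosely attached cells. OxLDL can alter survival and adhesion, so IL-6 per well partly reflects how many cells remain. Differences in starting yield largely cancel in the ratio, but treatment-specific retention does not. A fourfold cell difference is unlikely at this mild dose, although a 30% loss could explain 0.7.

OxLDL also keeps oxidising in storage and may carry endotoxin, which can prime or tolerise. Any serum supplies lipoproteins and LPS-binding protein, and LPS potency affects how near the response is to its ceiling. Common lots make these mostly shared influences, but drift over 119 donors could shift rankings. That would mainly weaken genetic associations, unless batches track ancestry.

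Finally, the medium-only cells are themselves differentiating, and a low LPS response in them can inflate the ratio. This matters chiefly near the assay's lower limit.

The likeliest reading is real variation between donors in training, only some of it genetic. She should proceed with common reagent lots and pooled serum, record day-six cell counts, and rebleed a subset to establish that the ranking is stable. She can then model log ratios against allele dosage, adjusting for batch, age, sex, ancestry and monocyte fraction, and check hits against cell counts and unprimed IL-6. With 119 donors, genome-wide significance requires a variant explaining roughly a quarter of the variance, so she should prioritise prespecified genes or pathways and treat other hits as leads for an independent cohort.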